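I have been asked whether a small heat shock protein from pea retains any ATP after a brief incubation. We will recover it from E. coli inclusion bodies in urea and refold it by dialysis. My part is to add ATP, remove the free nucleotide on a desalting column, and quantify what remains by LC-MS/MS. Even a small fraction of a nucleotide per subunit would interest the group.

Normally I'd compare against ATP desalted without protein, but that misses whatever the protein sample contributes. Urea-purified, refolded Synechocystis PspA can show ATP and ADP with none added. I don't know whether our pea protein does, so I'll look.

I'll start with fresh reagents and replicate extracts of buffer and two amounts of untreated protein. They get injected straight after a clean solvent run, with standards later. Then I'll spike them at trace level, improving sensitivity and repeating if the spikes disappear.

Dirty blanks mean I fix the contamination and redo it. Nothing in the unspiked extracts means no correction for this batch. A signal that climbs with protein above the blanks means the preparation holds nucleotide, however it arrived, and each batch gets measured.

For the binding run, a portion without ATP will go through identical incubation, desalting and extraction, with buffer blanks extracted and injected between treated samples. If its content matters, I'll try subtracting it per mole of protein. That overlooks exchange with nucleotide already bound, so I'll give the group the figure as net uptake.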